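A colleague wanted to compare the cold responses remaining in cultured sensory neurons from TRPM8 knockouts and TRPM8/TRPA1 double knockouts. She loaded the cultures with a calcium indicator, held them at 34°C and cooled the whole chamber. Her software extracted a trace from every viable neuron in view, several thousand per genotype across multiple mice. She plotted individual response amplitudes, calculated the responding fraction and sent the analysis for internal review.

The sampling is sound. Rare, powerful cold responders get missed when an experimenter picks out a few dozen units by touch, and such nerve recordings need an additional search with ice. Here, thousands of neurons were all cooled from a warm start, so even a class forming 1% of the culture should appear dozens of times. Her individual amplitude plots would display it. She should proceed with the genotype comparison, treat mice as the replicates and state the findings as applying to cultured neurons.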